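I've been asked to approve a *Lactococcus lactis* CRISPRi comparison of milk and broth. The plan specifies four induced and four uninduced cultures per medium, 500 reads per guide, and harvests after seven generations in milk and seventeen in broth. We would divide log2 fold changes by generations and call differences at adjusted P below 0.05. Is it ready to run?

That division is really a model, with a form nobody has checked. If a form is too stiff, what it misses gets booked under some other heading. I'm reminded of NMR on fats, where allowing one decay curve per crystal type reports a type that isn't there, probably because its term mops up the misfit.

My spare heading is "medium". If guides stop falling partway through the broth run, dividing by seventeen dilutes their cost, and we'd announce milk requirements that are merely general ones. A knockdown delay would push the other way. Four replicates would just repeat the bias.

So it needs amending, since nonlinear scaling can turn per-generation scores into false hits. I'll ask for matched generations first. Failing that, I'll plot broth against milk and accept division only for a straight trend with slope near 2.4. Otherwise I'll estimate each strain's doublings, generations plus log2 fold change, and align all eight induced samples by cyclic LOESS. I'll turn the aligned values back into counts at the original read totals, leave the uninduced counts alone, and test the interaction, checking that ribosomal genes rarely appear as hits.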